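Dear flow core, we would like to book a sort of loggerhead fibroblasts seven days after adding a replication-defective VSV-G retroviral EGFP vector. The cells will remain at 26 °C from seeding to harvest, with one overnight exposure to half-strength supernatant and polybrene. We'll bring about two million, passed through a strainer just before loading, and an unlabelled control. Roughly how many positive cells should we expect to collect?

Clogging is the first concern with most fibroblast sorts, but straining just before loading takes care of the clumps.

Your yield is more likely to be decided a week earlier, when a short reaction runs at a setting intended for long-term upkeep. Components borrowed from another organism bring their own requirements, and can work badly in conditions that suit their new host. In this case a mammalian vector will meet the cells at 26 °C, where delivery to loggerhead fibroblasts is markedly reduced. Its enzymes are probably responsible, though nobody has established that. We can't give you a reliable number, but expect a thin positive population that could be mistaken for a bad batch of vector.

We suggest uncoupling the infection from your growth temperature. These cells recover well from 12–20 hours at 37 °C. Add the inoculum at about 40% confluence with 4–8 µg/mL polybrene, under biosafety level 2 containment, and leave it for sixteen hours in a humidified 37 °C incubator with 5% CO₂. Then provide fresh medium and keep the cells at 26 °C until the sort. Around a third may be positive, or some 700,000 before sorting losses. That estimate is thinly supported, so check a spare well on day five before confirming your slot.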